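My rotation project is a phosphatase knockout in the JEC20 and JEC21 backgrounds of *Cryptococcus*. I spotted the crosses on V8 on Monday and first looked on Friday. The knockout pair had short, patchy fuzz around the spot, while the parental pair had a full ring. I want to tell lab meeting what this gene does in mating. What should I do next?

Leave the direction open for now. Knocking out a repressor can give filaments within about 8 hours but poorer fuzz by Friday.

Dilute both crosses to matching counts and spread them thinly on V8-coated slides. At roughly 8, 18 and 44 hours, count filaments per cell in the sparse middle. A head start with extra filaments there means the phosphatase restrains filamentation. A delay with fewer suggests it helps.

Not every lab sees this reversal, so repeat your spots alongside and check whether the two readouts disagree.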